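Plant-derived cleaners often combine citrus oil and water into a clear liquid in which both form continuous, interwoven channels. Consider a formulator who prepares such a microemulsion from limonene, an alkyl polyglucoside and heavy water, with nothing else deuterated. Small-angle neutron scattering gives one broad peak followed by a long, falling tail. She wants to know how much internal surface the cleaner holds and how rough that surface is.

The usual tail fit, I = Kq⁻⁴exp(−q²t²), can mislead here. Hydrated sugar headgroups probably add scattering, lowering the fitted roughness t and inflating the area per volume S/V. Subtract an independently constrained background and plot q⁴exp(q²t²)I against q, looking for a plateau beyond the peak. Then calculate (d/2)(S/V)/[φ(1−φ)], where d is the peak-derived period and φ is oil's share of the oil-plus-water volume. Values well above 6–7 suggest inflation. With a plateau, report both quantities as apparent. Without one, withhold t and omit S/V or flag it as probably overestimated.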